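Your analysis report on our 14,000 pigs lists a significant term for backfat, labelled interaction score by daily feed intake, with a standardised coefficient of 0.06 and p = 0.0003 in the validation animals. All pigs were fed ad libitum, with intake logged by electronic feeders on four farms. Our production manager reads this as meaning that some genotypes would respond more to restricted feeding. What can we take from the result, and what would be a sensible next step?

The result suggests that the relationship between voluntary intake and backfat differs a little by genotype, but it doesn't show how pigs would respond to restriction. If all variables were standardised, the intake slope changes by 0.06 per standard deviation of score. That is unlikely to be chance, provided the analysis allowed for relatives and pen mates.

These pigs chose how much to eat, so intake partly reflects their genes, size, health and fatness. A pig that naturally eats little isn't equivalent to a hungry pig given less. Your manager's idea is plausible, and I'd test it in stages:

1. Refit the existing data with farm, batch, pen, sex, starting weight and relatedness. Add a curved intake term and interactions of farm and sex with both score and intake, since omitting these can mimic your result.
2. Check that the effect holds with log backfat and points the same way on each farm.
3. Check direction, since fatness modifying genetic effects on appetite could give the same signal. If a polygenic score predicts intake well, use it in the product, keeping measured intake as a main effect. Repeat with the traits swapped and scores retrained. This costs power, so finding nothing either way leaves the question open.
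4. Convert the effect to millimetres and carcass value to see whether it could pay.
5. If it could, randomise high and low scoring pigs to ad libitum feeding or about 85% of that, and test score by treatment on backfat, growth and margin. Size the trial by simulation, allowing for pens, as an effect this small could need thousands of animals.

I'd leave feeding and selection unchanged until then.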